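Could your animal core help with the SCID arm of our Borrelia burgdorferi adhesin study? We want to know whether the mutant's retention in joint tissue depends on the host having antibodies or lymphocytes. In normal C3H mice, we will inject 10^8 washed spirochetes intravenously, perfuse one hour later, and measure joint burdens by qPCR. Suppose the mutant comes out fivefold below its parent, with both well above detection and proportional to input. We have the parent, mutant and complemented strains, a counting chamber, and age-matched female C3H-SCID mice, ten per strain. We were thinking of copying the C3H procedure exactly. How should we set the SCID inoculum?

One hour after injection, a previously unexposed mouse has had no time to mount a specific antibody or T-cell response. It does already have natural antibodies and resident lymphocytes, which SCID mice largely lack. That is the intended contrast, so what else could separate the two arms and show up in joint qPCR?

The usual reason to reconsider a SCID dose is that these animals control Borrelia poorly and develop higher burdens. But that divergence takes days to weeks. The spirochetes need many hours to double, so outgrowth cannot appreciably affect a one-hour measurement.

Could more organisms remain in SCID blood because natural IgM is missing? They could, and joint burdens might rise accordingly. That would be part of the antibody effect under study, and lowering the dose to compensate would obscure it. Perfusion removes most freely circulating organisms, and a general increase in exposure should affect parent and mutant alike, leaving their ratio intact.

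Might that extra exposure saturate the joint and compress the fivefold difference? It is possible in principle, but the C3H burdens are proportional to input, so nothing suggests a nearby ceiling. Both are also well above detection, which removes the reason to raise the dose.

What about the animals and the preparations? The mice share the C3H background and are age-matched females, and any modest difference in blood volume or joint size applies to all three bacterial strains within a host. Chamber counting puts those strains on an equal footing, while the complemented strain tests whether the defect belongs to the adhesin. Changing the inoculum would introduce a second difference between hosts where there is now essentially one.

Give the SCID mice the same 10^8 washed, chamber-counted spirochetes, ten mice per strain, and copy the C3H procedure through perfusion and qPCR. Then compare the mutant-to-parent ratio between hosts. A similar deficit would indicate that this early retention defect does not require antibodies or lymphocytes, while a clearly smaller one would suggest that they contribute.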